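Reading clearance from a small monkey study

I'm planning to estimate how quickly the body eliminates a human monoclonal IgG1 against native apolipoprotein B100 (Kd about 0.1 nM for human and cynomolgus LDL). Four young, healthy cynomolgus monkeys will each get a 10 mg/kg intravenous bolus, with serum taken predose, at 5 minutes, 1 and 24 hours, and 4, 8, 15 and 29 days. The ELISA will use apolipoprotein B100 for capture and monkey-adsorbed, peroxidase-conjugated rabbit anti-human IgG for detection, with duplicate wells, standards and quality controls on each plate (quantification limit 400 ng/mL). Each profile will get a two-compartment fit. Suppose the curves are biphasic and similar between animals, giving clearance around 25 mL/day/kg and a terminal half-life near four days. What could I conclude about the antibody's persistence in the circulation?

Consider what your antibody meets after injection. It starts at roughly 250 µg/mL, or about 3 µM binding sites, in plasma containing roughly 1 µM apoB100. With a Kd of 0.1 nM, a substantial share binds almost immediately. The liver keeps supplying apoB, on the order of a plasma pool per day, so target can overtake the available sites within days. From then on, most surviving antibody is riding on lipoproteins.

It stays that way in the serum tube, and your plate can only capture it through a vacant site. Dilution releases some, but even a hundredfold dilution leaves roughly 10 nM apoB, far above the Kd, and such tight complexes generally exchange slowly. Early samples, with antibody in excess, will therefore be recovered much better than late ones, steepening the curve and shrinking its area. Buffer controls would miss this, while serum standards would correct it only if their occupancy matched the samples. All four monkeys would share the bias.

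Bound antibody may also really be removed faster, through hepatic uptake of LDL or immune complexes. Your assay cannot distinguish that elimination from masking, and both could be large.

You could conclude only that assay-accessible antibody declines with an apparent four-day half-life. The 25 mL/day/kg probably overstates total antibody clearance, and the antibody may persist considerably longer in complexes. Reassay the sera with a target-tolerant, human-specific IgG capture and detection pair, or by signature-peptide LC-MS, verify recovery with excess LDL, and measure apoB alongside before reporting elimination.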